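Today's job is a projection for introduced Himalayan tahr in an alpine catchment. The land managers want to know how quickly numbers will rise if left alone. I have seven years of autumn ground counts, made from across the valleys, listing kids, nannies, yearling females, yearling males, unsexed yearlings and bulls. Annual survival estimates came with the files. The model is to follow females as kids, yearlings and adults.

What does "nanny" mean on these sheets? At that distance it probably includes some yearlings of both sexes, with the share depending on observer and light. Yearling columns show only that some were recognized. Kids per recorded nanny, multiplied by true adults, would give too few kids and make the increase look reassuringly slow.

First, I'll examine the yearling counts. With comparable coverage, yearling females should number about half of last year's kids times kid survival. Repeated zeros or shortfalls would suggest misclassification, though they wouldn't prove it. Balanced sexes tell me little, since both can vanish into the nanny column.

Second, I'll calculate each year's ratio as R = kids / (nannies + female yearlings + male yearlings + unsexed yearlings). A yearling now lands in the denominator whichever label it received.

Third, I need the same pool in the model, or the ratio stays diluted. Female kids = 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at the census when those kids are counted. The 0.5 selects daughters. Counting Y twice supplies the yearling males I don't track, and says nothing about yearlings breeding.

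Fourth comes timing. With annual survivals SK, SY and SA, the top row is [2 × 0.5 × R × SK, 0.5 × R × SY, 0.5 × R × SA], using next autumn's R. The kid column gets the doubling because its survivors are next autumn's yearlings.

Fifth, I'll test an imaginary herd of 120 nannies, 20 yearlings of each sex and 64 kids. R is 64/160, or 0.40. Adults alone return 48 kids, and adding yearling females once returns 56. The full 0.40 × (120 + 40) returns all 64, of which 32 are female.

If independent data show unequal encounters with the yearling sexes, I'll replace 2 with one plus yearling males per yearling female. Kids hidden in scrub remain a separate problem.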